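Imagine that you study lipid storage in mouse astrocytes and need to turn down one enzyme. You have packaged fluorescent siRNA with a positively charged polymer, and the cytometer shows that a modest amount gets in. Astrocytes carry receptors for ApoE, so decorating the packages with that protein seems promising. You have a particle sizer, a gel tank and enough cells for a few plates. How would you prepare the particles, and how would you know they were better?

Let the polymer and RNA associate for thirty minutes in 10 mM HEPES at pH 7.2. Then add the protein by itself, trying 12.5 micrograms per millilitre for an hour at room temperature.

Your reading will tempt you to lay down polysorbate 80 beforehand, because that is how ApoE is anchored to solid nanoparticles. With polyplexes, doing so can leave you no better off than with naked RNA. Perhaps they come apart in medium, though that remains unproven. And notice the trap: your sizer reports normal particles, the charge is still positive, and your gel shows even more ApoE.

You must therefore ask the cells. Give them coated complexes, uncoated complexes or free siRNA at equal doses and volumes. Quench the outside fluorescence with trypan blue, measure what remains, and check whether your enzyme falls.

With PEI, anticipate a marginal benefit. A hydrophobic polymer retains the protein better and should gain more. The evidence is slim and comes from glioma cells, so let those controls tell you whether astrocytes agree.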